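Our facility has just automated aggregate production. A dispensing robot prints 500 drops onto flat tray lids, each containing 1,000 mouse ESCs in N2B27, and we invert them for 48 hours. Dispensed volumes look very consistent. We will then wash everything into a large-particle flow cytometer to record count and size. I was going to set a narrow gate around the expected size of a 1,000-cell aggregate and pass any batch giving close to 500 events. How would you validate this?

Replace both criteria first. However precisely printed, hanging N2B27 drops generally produce multiple aggregates of mixed sizes, unlike serum/LIF drops or round-bottomed wells. Your gate could reject much of the real population.

Because the multiplier is poorly established, image about ten drops just before washing and average their aggregate counts to get k. Open the gate to include the smallest true aggregates, expect 500 × k × fractional recovery events, and report the whole size distribution. Investigate large shortfalls even when you record 500. If uniformity is essential, have the robot fill non-adherent, round-bottomed wells.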